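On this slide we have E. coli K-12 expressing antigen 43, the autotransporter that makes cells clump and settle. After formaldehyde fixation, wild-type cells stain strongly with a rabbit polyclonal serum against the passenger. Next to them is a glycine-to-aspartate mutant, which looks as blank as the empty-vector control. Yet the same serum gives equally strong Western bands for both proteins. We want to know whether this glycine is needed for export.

Answering yes could assign an export defect to a protein working normally outside the cell. One substitution can abolish even polyclonal staining, apparently by changing the fold and hiding epitopes that denaturation uncovers for the Western. Nobody knows how common this is, so use a test that bypasses those epitopes. Digest intact, unfixed cells with proteinase K, stop the reaction, and blot beside untreated cells. If the mutant passenger disappears like wild type while a protease-sensitive periplasmic control survives, it reached the surface, however blank the slide looks.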